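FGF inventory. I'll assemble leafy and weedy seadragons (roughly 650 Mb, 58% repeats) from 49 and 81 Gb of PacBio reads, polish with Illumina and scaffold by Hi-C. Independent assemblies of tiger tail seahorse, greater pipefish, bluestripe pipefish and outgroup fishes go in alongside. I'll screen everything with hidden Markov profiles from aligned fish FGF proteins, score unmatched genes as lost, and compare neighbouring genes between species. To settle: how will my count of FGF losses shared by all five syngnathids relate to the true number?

Let's follow one FGF gene from the fish to our tally. First it has to enter the reads. Dividing 49 and 81 Gb by 650 Mb gives us roughly 75-fold and 125-fold coverage, so chance omission is negligible. Next it has to survive assembly, and with 58% repeats we might worry that something like fgf3 or fgf4 falls into a gap and gets scored as lost. But long reads span most repeats, and a false shared loss requires the gene to be missed in all five syngnathids. Difficult sequence can be shared among relatives, so those failures aren't wholly independent. Still, it would have to erase every recognisable exon in both deep seadragon assemblies and three independent ones. That is unlikely, and finding the expected neighbours joined by gap-free sequence would rule it out at that locus.

Polishing then repairs most small errors that could disrupt a reading frame, while Hi-C orders contigs without removing their genes. Anything left unplaced remains searchable, provided we screen the whole assembly as well as its predicted proteins.

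Now our gene meets the profiles. Could it have diverged beyond recognition? FGFs retain a conserved core, and profiles built from fish proteins should comfortably reach across this distance. The opposite error is that a surviving paralogue matches and conceals a real loss. Here our neighbouring genes identify which copy we have, while the outgroups show which copies were there to lose. A decayed fragment might also match, so we would read the hit before calling it an intact gene.

So we should expect our count of shared losses to equal the true number, or come very close, with no substantial inflation from assembly gaps. If fgf3 and fgf4 are missing from all five while their neighbours remain and the outgroups retain them, we should read those as real losses, most simply in a common ancestor.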